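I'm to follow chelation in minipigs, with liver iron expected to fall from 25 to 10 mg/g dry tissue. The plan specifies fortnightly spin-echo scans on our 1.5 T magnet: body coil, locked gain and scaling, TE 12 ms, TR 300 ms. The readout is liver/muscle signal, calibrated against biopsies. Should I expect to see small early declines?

Most people would fear the liver fading into background, but at this echo time 25 mg/g is comfortably within range.

What bothers me is that the readout is a fraction, and a fraction moves when either half does. In zebrafish gene editing, the share of edits that are exact can climb just because faulty edits become rarer, with no more exact ones made.

Here, dimmer muscle on one visit would mimic iron removal, and brighter muscle would conceal it. So I expect small declines to blur. With settings locked, short TR and iron under about 34 mg/g, dividing can introduce more scatter than it takes out. Its only edge, a slight one, is at TR 1200 ms.

I'll regress ln(biopsy iron) on mean liver signal from a vessel-free 10 × 10 mm patch, watch drift with a phantom, and compare errors with the ratio's on held-out pigs.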